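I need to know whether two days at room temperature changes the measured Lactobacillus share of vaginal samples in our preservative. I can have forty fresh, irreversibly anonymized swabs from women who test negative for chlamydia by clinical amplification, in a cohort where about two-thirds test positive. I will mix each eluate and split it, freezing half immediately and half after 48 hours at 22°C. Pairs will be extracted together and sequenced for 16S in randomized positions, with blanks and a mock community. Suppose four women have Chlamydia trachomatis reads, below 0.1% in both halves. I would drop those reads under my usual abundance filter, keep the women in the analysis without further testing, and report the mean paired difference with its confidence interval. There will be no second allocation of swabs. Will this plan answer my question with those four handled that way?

A few chlamydial reads in women who tested negative could have several sources. With two-thirds of the cohort positive, trace carryover during collection or handling is plausible, as are misassigned reads or a low-level infection that the clinical test missed. Their presence in both halves suggests something already there before splitting, but does not establish infection, and targeted amplification is generally more sensitive than 16S sequencing. Would any of these explanations change my answer about storage?

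The reads themselves cannot matter much. Removing less than 0.1 percent of a sample changes its Lactobacillus share by at most about a tenth of a percentage point. I apply the same filter to both halves, so even that shift should largely cancel. If the reads signalled wider laboratory contamination, the blanks and mock community should reveal it, and joint extraction with randomized positions keeps it from systematically following one storage condition.

A real infection might accompany a different vaginal community, but each woman is compared with herself. Her two halves begin as the same mixed eluate, and their difference remains a valid measure of what 48 hours did. These four also meet my entry criterion, which was a negative clinical test. Excluding them would discard a tenth of an irreplaceable set and widen the interval by roughly five percent. Retesting would consume material without altering the analysis, and irreversible anonymization means that no result could reach a woman or guide her care.

What I cannot know beforehand is the precision. If the paired differences have a standard deviation of three percentage points, forty pairs will give an interval of about one point either side of the mean. The reported interval will show how well I did, for the test-negative population I sampled.

I am confident that the handling of these four is sound. I will filter the reads as usual, keep all forty women without further testing, and report the mean paired difference with its confidence interval.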